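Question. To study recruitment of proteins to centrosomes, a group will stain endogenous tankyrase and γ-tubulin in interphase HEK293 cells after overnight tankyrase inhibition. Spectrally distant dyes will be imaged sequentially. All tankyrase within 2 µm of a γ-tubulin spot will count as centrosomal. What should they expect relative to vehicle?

Model answer. Bleed-through comes to mind first, but sequential imaging of distant dyes makes it unlikely. The weaker assumption is that a landmark attracts whatever lies near it. Cells immortalized by viral genes can harbor a second collecting point, built by a viral protein in the same neighborhood.

In HEK293, adenoviral E1B-55k can amass endogenous tankyrase, AXIN1, APC and DVL2 in a perinuclear body, ordinarily one of 1–4 µm, whose tankyrase brightens on inhibition. The "centrosomal" signal may well increase, even if centrosomes recruit nothing. However, laboratories report differing patterns, and whether bodies overlapping γ-tubulin involve E1B-55k is unresolved. Position proves neither explanation.

The group should stain E1B-55k together with γ-tubulin in their own cells, and score tankyrase within a filled three-dimensional E1B-55k mask separately. They should then deplete E1B-55k with two independent siRNAs, masking any residual rods, which can retain tankyrase. Recruitment that is independent of the viral protein should persist after knockdown and be reproducible in a line that lacks it.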